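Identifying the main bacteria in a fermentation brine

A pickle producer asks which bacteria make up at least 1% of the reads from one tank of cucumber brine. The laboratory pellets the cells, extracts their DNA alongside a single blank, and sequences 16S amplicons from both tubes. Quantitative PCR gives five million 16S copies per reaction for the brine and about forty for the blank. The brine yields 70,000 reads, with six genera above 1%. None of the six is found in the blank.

How much a single blank can establish depends on the amount of template in the sample. Many reagent contaminants are present at around one copy per reaction or fewer, and they enter tubes by chance. In a sample with very little bacterial DNA, such a molecule can claim a visible share of reads while leaving no trace in the blank. In some settings, irreproducible taxa dominate below roughly 1,000 to 10,000 copies per sample. Analysts must then judge taxa against a consistent dominant contaminant within the sample, or rely on replicate PCRs.

The brine, however, contributes five million copies to its reaction. A genus at 1% corresponds to roughly 50,000 of them, whereas the entire reagent background amounts to about forty, or less than 0.001% of the template. Chance differences in that background cannot produce any of the six genera. The routine analysis is appropriate, and it proceeds as follows.

1. Filter the reads for quality, and remove chimeras and tiny clusters, as for any amplicon library.
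2. Assign the remaining clusters to taxa, going no further than the sequenced region can resolve.
3. Inspect the blank for evidence of gross contamination. Here it contains very little DNA and none of the genera of interest.
4. Divide each genus's count by the total retained brine reads, and multiply by 100.
5. Report every genus at or above the requested 1%, together with the measured load and the blank result.

The producer should thus receive all six genera. Neither a contaminant-based threshold nor additional amplifications are needed to support them. As usual, the percentages should be described as shares of reads, since extraction efficiency, primer matching and the number of 16S copies per genome differ among bacteria.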